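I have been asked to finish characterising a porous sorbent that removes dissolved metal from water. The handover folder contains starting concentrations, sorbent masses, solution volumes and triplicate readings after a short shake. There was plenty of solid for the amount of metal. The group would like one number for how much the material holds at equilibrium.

I first need to know whether this solid survives the solution. If it transforms, captured metal may escape again, so even a repeatable early reading with surplus sorbent gives no guaranteed minimum. ZIF-8 can end up holding roughly 20–25% less copper than it did at half an hour. Not every laboratory sees this, so I must look for myself. I'll sample closely for two hours, then at 6 and 24 hours, and report uptake where successive late concentrations agree. Diffraction before and after will show whether the phase changed.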